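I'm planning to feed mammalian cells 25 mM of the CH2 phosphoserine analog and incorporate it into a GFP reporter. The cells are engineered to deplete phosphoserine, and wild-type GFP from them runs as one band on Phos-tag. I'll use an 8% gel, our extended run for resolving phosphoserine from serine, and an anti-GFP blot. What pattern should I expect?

Native phosphorylation would be the usual worry, but your single wild-type band disposes of that.

What is untested is whether a procedure optimised on familiar molecules will display an unfamiliar one. Guessing its place from a single chemical property is risky, since migration can depend on several. Here pKa invites you to look between serine and phosphoserine, and finding nothing there, you might decide incorporation had failed.

Expect instead a lower band or pair, with the analog well above both and possibly just a haze after so long a run. This behaviour is unexplained and rests on limited evidence, so load standards of all three forms.

Cut the run to roughly 100–120 minutes at 25 mA, and less if the analog standard smears. Let serine and phosphoserine co-migrate, blot the whole resolving gel, and measure the high band that is missing from unfed cells. Even then, expect only around half of the signal to be in it.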